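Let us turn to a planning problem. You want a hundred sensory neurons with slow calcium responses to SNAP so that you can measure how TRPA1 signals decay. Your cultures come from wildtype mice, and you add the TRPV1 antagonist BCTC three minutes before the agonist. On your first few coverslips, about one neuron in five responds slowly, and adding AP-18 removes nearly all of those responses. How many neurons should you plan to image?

About five hundred will do. You divide the number you want by the fraction responding, so a hundred divided by 0.2, and then allow some extra for cells that drift or load poorly.

When would I hesitate over that sum? I would hesitate if you borrowed this rate for neurons whose TRPV1 gene had been deleted. Such cells can lose almost all their slow SNAP responses while still responding to mustard oil, possibly because ongoing TRPV1 activity helps maintain TRPA1. That idea has little evidence behind it so far, the picture differs from lab to lab, and plenty of those cells respond to lidocaine or hemin. Anyone changing to knockouts should therefore check counts and amplitudes with their own agonist.

But look at where your cells came from. They are wildtype, and they had working TRPV1 until three minutes before the stimulus. Brief blockade largely spares the slow component, and you measured your rate under the very conditions you will use. There is no lost response to restore by sensitization. Keep your protocol and book the microscope.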